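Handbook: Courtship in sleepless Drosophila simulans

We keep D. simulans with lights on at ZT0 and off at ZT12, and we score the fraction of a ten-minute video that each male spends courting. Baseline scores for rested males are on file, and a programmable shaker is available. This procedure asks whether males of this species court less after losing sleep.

1. Shake from ZT12 to ZT4 at 15 seconds per minute. In D. melanogaster, 16 hours severely impairs courtship and ZT16-ZT4 reduces it, but ZT12-ZT0 leaves it roughly intact.
2. Shake another group from ZT20 to ZT4 at 30 seconds per minute. Total shaking and end time match, so better courtship here implicates prolonged sleep loss over mechanical stress.
3. Film both groups alongside undisturbed males 30 minutes later, so that everyone shares one test time.
4. Pilot these schedules first, because they rest on a single melanogaster strain.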